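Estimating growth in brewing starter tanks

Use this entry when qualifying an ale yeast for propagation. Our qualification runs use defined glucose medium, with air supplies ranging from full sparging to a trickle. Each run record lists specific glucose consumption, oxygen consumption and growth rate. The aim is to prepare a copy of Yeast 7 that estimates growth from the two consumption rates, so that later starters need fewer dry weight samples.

1. Fix both uptakes for each run. Enter glucose on r_1714 and oxygen on r_1992, using negative values. With glucose alone constrained, growth rises linearly with sugar uptake and the switch to fermentation is missed.

2. Apply `model.reactions.get_by_id("r_1117").bounds = (0, 0)` to every run. This is the essential edit. The reaction is a mitochondrial aspartate transport step assigned to Agc1, but that protein's documented roles are glutamate transport and aspartate-glutamate exchange. The modeled step allows a loop that probably provides energy without respiration, so poorly aerated starters appear to grow too fast even with both uptakes fixed. Keep the real exchanger active.

3. Maximize growth with the reaction closed and with it open. Plot predicted minus measured growth against glucose uptake divided by oxygen uptake. Closing it should shrink the excess at high ratios and hardly affect good predictions. Evidence for the edit is limited, so this plot is your check for each strain.

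4. If an excess remains, select the worst run, lock growth at its optimum and minimize the sum of absolute fluxes. Look for unusually large exchanges and for internal fluxes far above sugar uptake. Minimization removes idle cycles, so the survivors are probably contributing to growth.

5. Compare each reaction in a surviving loop with what its protein is known to do. Disable unsupported reactions one by one, recalculating all runs after each, so that you can attribute every change.

6. Only now adjust ATP maintenance or rescale the estimates. Done earlier, either could disguise a network error. Inspect slope and residuals too, because correlation is blind to errors of scale.

Do not assume this procedure holds for anaerobic tanks, where the edit is untested. If you change model releases, identify the transporter by its equation and repeat step 3 to see whether the fault is present.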